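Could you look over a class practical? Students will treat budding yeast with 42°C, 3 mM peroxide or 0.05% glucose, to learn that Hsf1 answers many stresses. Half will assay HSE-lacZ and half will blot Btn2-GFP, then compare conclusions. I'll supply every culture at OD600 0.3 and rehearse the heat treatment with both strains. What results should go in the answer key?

Overgrown cultures are the familiar way to spoil this, but your starting density takes care of that. What catches my eye is that a rehearsal with one treatment is vouching for two more. Readouts that agree on one stimulus can part company on another, possibly because the signals travel by pathways that prefer different promoters.

Both halves should see heat induction. But lacZ may show peroxide and hardly any starvation response, while Btn2-GFP, like tagged Hsp26, may show only starvation. Students seeking agreement would reject both and conclude that only heat works.

Other labs have had mixed results, so write the key from a rehearsal of all six pairings. Try peroxide doses around 3 mM for 30 minutes, and follow low glucose for several hours against cells transferred into 2%, expecting only a slight rise. Keep both strains, note which reliably detects each stress, and tell students that a response in either counts as candidate activation.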